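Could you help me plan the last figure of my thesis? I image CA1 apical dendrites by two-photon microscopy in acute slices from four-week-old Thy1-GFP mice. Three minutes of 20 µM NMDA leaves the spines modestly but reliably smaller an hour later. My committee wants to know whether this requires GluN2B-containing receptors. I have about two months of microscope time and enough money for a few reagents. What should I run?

The usual choice would be Ro 25-6981, but it can make GluN2B look dispensable when it is required. It binds the amino-terminal domain and reduces ion flow, whereas shrinkage depends on agonist binding and the GluN2B cytoplasmic tail and proceeds without current. You could halve the NMDA receptor response and still see full shrinkage. Ifenprodil shares that site and may mislead you too.

Order conantokin-G, which competes at the GluN2B glutamate site, and proceed as follows.

1. Plan on eight or nine mice per group, adjusted for the variance in your existing data.
2. Preincubate slices for 40 minutes in 2 µM conantokin-G or vehicle. Keep that treatment in every solution until imaging ends.
3. Follow about 15 spines on several dendritic segments, collecting stacks every 4 minutes through a 30-minute baseline.
4. Give your usual NMDA pulse and image for another hour.
5. Calculate F/F₀. F is integrated spine fluorescence after background subtraction and correction for overall brightness changes, and F₀ is its baseline mean. Discard experiments whose fitted baseline drifts more than 7%.
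6. Compare groups at 50–60 minutes, with one value per mouse. If GluN2B is required, expect most of the volume loss to disappear.

Should shrinkage persist, check the peptide on field potentials isolated with 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. An active batch removes roughly two-thirds of the response, although that alone does not show blocked structural signaling.

If possible, also run D-APV, which should prevent shrinkage, and MK-801, which should spare it. Protection by MK-801 would suggest that your preparation needs ion flow, making Ro 25-6981 worth trying.

Word your conclusion as a requirement for GluN2B-containing receptors. Conantokin-G also inhibits mixed GluN2A/GluN2B receptors, and its selectivity is incompletely characterized, so GluN2B deletion or tail replacement would provide stronger confirmation.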